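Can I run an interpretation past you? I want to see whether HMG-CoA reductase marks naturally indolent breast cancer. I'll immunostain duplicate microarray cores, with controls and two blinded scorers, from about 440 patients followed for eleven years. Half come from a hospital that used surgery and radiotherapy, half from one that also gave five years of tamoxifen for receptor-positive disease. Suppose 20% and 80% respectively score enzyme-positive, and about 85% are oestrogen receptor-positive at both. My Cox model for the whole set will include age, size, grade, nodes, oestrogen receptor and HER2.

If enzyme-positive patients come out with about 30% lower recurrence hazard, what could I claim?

I start by asking who ends up in each enzyme group. With 220 patients per hospital, there would be 44 positives from the hospital without tamoxifen and 176 from the one using it, and the reverse for negatives. If about 85% are receptor-positive, roughly 68% of enzyme-positive patients received tamoxifen, against 17% of enzyme-negative patients. Adjusting for oestrogen receptor doesn't fix that, because the same receptor status meant different treatment at the two hospitals.

Is that imbalance enough to matter? Five years of tamoxifen cuts recurrence by roughly 40% over a decade, and by about half in the early years. Taking a treatment hazard ratio of 0.6 and an enzyme with no effect, I get average relative hazards of about 0.73 for positives and 0.93 for negatives, a ratio of 0.78. With 0.5, the ratio is about 0.72. These are rough calculations, but treatment alone could produce most or all of your 30% reduction.

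I also wonder why positivity would differ fourfold between hospitals with similar receptor profiles. Fixation, block storage or staining batch seems more plausible than such a large biological difference, and duplicate cores and blinded scorers would faithfully reproduce that artefact. The stain could largely be identifying the hospital.

So I would claim only a pooled association, most likely explained largely by tamoxifen, and would not call it evidence of natural indolence. I would stratify the Cox model by hospital, include tamoxifen treatment, and report each hospital separately, while checking tissue handling and staining sections from both together. I expect the hazard ratio to move substantially towards 1. The hospital without tamoxifen provides the relevant test of prognosis without systemic treatment, although its 44 positive patients will give a wide interval. A reduction persisting there would support a prognostic claim worth validating independently.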